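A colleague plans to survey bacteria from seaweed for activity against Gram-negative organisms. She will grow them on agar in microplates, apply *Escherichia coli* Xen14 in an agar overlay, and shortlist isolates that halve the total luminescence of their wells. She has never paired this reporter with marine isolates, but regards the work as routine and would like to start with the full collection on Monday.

A shortlist made this way could admit nonproducers and omit good producers. Sharing a well can dim a reporter without any antibiotic, while an agar overlay can leave a bright border of survivors that masks strong inhibition.

That border occurs with *Staphylococcus aureus* over tyrothricin producers, and broth clearly improves the calls for that reporter. Xen14 makes about as many errors in either format. However, those producers do not inhibit it, so a seaweed isolate that does might still leave a border.

I recommend a pilot in both agar and broth. It needs known Xen14 inhibitors, one making a hydrophobic compound, plus a vigorous nonproducer, reporter-only wells and blanks without reporter. She should read and image it at 24 and 48 hours. In place of halved light, a hit should require a value no higher than the blanks' mean plus four standard deviations.

Monday should go to that pilot. If broth brings producers to background and leaves the nonproducer bright, she should screen in broth, in triplicate, and verify hits with a separate assay.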